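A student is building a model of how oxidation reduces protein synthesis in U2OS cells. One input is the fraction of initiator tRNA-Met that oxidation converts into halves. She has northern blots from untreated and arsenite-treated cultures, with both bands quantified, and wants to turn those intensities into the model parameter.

Begin with what puts signal in the lower band. An RNase such as angiogenin must leave its inhibitor, RNH1, and cut the tRNA. The cut must then persist, which is more likely once oxidation disables RTCB, a ligase thought to reseal it. Roughly, then, yield = cuts made × fraction left unrepaired.

Peroxide raises only the second factor and gives few halves. Arsenite raises only the first and gives a modest band. Menadione raises both and gives a strong one.

The parameter must also represent cleavage that depends on oxidation. Define f = half signal / (half signal + intact signal). With N-acetylcysteine (NAC) as the antioxidant, the estimate is:

[f(stressor) − f(vehicle)] − [f(stressor + NAC) − f(NAC)].

For arsenite, expect about zero, because its cleavage survives NAC. The existing blots therefore cannot supply the parameter. She should collect all four conditions using 100 µM menadione for two hours and 5 mm NAC (that is, 5 millimolar), which should erase the induction.

Laboratories disagree on these responses, so her own blots must confirm the pattern. She should also try a non-thiol antioxidant, since NAC can consume menadione directly.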